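How can a dead enzyme pass an activity test? Some inhibitor screens tether an enzyme to a short-lived fluorescent protein, which it saves by removing disposal tags. With a tight tether, even dead enzyme keeps the cells bright, possibly by shielding the protein. A tether-only control misses much of this background, and good inhibitors look useless.

Whatever you install to do one job can change the measurement just by being there.

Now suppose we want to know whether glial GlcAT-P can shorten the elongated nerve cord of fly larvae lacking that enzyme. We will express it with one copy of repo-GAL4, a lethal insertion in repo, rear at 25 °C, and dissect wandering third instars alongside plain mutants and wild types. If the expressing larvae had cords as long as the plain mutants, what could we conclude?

Notice that the comparison removes the delivery equipment along with the thing delivered. Any effect of that equipment is then charged to its cargo. Here the driver corresponds to the tethering, and cord length to brightness. The resemblance is only in the logic, and it cannot give us the direction. That has to be known: in this mutant, one copy of repo-GAL4 can lengthen the cord by nearly half, possibly because glia are left short of Repo. The evidence is limited, but substantial rescue could be cancelled exactly. We could say only that normal length was not restored.

The screeners can loosen their tether. We must change our baseline, and judge rescue against mutants carrying the same driver. Measure homozygous mutants with one driver copy (D), the same plus the UAS transgene (R), and wild types (W). Report D − R with its confidence interval, and take (D − R)/(D − W) as the fraction rescued.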